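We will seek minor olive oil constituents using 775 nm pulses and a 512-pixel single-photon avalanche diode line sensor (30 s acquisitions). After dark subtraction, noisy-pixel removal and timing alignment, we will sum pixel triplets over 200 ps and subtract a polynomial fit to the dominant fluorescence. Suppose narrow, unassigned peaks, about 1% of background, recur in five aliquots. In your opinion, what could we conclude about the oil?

I start by imagining that these peaks turn out to have nothing to do with the oil, and asking what the corrections missed. Dark subtraction removes additive counts, pixel rejection removes noisy detectors, and alignment corrects timing offsets. None of them measures how strongly each pixel responds to light.

That matters because the background is dominated by fluorescence, probably from chlorophyll-related pigments. A pixel that is slightly more sensitive, or whose time bins are slightly wider, records a fixed fraction more of it. The polynomial removes the smooth part of the spectrum and leaves that fine pattern behind as narrow peaks. Since every aliquot falls on the same pixels, the pattern would recur five times just as faithfully as a real Raman band.

Is it large enough? I need only a 1% error after summing triplets. If pixel responses vary independently, that takes about 1.7% variation per pixel, and differences of roughly one to several percent are ordinary for these arrays. Unequal effective gate widths could contribute as much, since 2 ps is already 1% of a 200 ps window. Longer acquisitions would only make the pattern clearer. Meanwhile, minor constituents, mostly present well below 1%, should generally give Raman bands far weaker than those of the triglycerides.

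So I would conclude nothing yet about minor constituents, and I think the peaks are most likely the detector's fixed response pattern multiplied by the fluorescence. I would record a spectrally smooth emitter, ideally with a similar decay and count rate, through the same gate, and divide by its normalised response before fitting the baseline. I would also shift the spectrum across the sensor by moving the grating. Artefacts will stay on the same pixels, whereas real bands will keep their Raman shift. Only peaks that survive both checks would be worth assigning.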